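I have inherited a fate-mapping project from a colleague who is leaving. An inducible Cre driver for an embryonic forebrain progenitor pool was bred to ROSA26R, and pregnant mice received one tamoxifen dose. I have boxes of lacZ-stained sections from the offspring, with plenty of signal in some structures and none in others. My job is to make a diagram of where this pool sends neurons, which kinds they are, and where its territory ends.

I can draw the stained structures as recipients now. The boundary is harder, because an empty area could lack descendants, hold descendants of unrecombined progenitors, or hold recombined neurons that do not express lacZ.

Recombination deserves my attention first. Given a suitable driver, ROSA26R marks most adult forebrain neurons, and one dose only covers a window about 12 to 48 hours afterward. I will confirm that Cre is active before the relevant neurons are generated, compare doses on consecutive days, and have any neomycin cassette removed from the driver, since it can lower labeling.

Could the reporter still let me down? It seems to overlook some neurons of the Fgf8-CreER and Fgf17-CreER lineages, even before birth, and nobody knows why. That evidence is qualitative, and experience varies among labs. I cannot correct counts with it or assume that it applies here, so I need my own test.

Since my boundary depends on absence, I will set up separate crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Tau reports neurons but misses progenitors, so I need both. I will collect at E18.5 after identical tamoxifen treatment and compare equivalent sections. Anything labeled only by Tau is a likely ROSA26R false negative.

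For cell types, I will raise some Tau animals to about six weeks and co-stain for subtype markers. Dividing double-positive cells by reporter-positive cells tells me the lineage's composition. Dividing them by marker-positive cells tells me its labeled share of a subtype, which can be large for a rare type even when label is sparse. The highest shares put a rough floor under recombination efficiency.

Unexpected signal will get no-tamoxifen controls and in situ hybridization for Cre. Whatever stays empty will be captioned as having no detected contribution with this driver, these pulses and these reporters.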